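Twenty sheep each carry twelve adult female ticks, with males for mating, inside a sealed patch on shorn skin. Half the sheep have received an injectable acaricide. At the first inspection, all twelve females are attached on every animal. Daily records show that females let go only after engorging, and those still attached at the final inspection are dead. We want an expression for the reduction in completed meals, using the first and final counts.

Let A and B be the first and final counts. Then B = A + N − D, where N counts newly attached or newly visible ticks and D counts departures. Hence D = A − B + N.

With larvae, hidden and late feeders make N unknown, so subtraction can inflate efficacy and replete ticks must be collected. Here A includes every female applied, so N is zero. All departures were engorged, making A − B exactly the completed meals.

Average that difference over control sheep (C) and treated sheep (T). Efficacy is 100 × (C − T) / C.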